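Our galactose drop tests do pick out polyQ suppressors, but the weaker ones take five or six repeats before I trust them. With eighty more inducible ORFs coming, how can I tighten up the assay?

I'd standardise the cultures, try preinduction and measure growth, since weak suppression easily hides between dilution steps.

1. Use an integrated polyQ strain, fresh from one frozen stock, and CEN plasmids for the ORFs to limit copy number variation.
2. Grow three independent transformants to log phase in 2% raffinose. Preinduce half of each overnight in 2% galactose, which can give slow suppressors time to rescue evenly, provided empty vector stays inhibited.
3. Match ODs and spot threefold dilutions of both sets on evenly dried plates, with identically treated empty vector and a known weak suppressor on each.
4. Image at fixed times, measure one nonconfluent dilution, and normalise to that plate's empty vector. Count scattered colonies too, since a recurring excess over empty vector suggests suppression.

For eighty ORFs, 96-well growth curves are quicker if you have a shaking reader. Start at OD 0.05 in galactose, avoid edge wells, and compare area under the curve over 48 hours. Pilot both precultures with your known weak suppressors, then confirm hits by retransformation, spotting and a polyQ blot to exclude escapers and reduced expression.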